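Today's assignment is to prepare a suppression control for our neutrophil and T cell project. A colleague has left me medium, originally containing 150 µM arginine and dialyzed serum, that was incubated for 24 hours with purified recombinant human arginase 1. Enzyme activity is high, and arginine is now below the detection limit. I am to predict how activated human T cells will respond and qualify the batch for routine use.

A one-day incubation would make me hesitate if intact neutrophils had been sitting in this medium. Those cells give off a small stimulant almost immediately, and their arginase needs around 48 to 72 hours to outweigh it. Their day-old supernatant can consequently raise proliferation despite an impressive enzyme reading.

This bottle received only purified enzyme, so there were no neutrophils to supply the stimulant. The arginine has also been measured and is already gone. I predict suppression, and the ordinary qualification will do.

1. I will use the same base medium, incubated with enzyme buffer alone, as my reference. Arginine-free medium will show what full deprivation looks like, and unactivated cells will give the background.
2. I will plate equal numbers of T cells in replicate wells of the treated and control media, using our normal activation reagent.
3. For rescue, I will give a portion of the treated medium 1,000 µM arginine together with 1 mM nor-NOHA to protect the supplement. Inhibitor alone cannot replace what has already been consumed. Reference medium will get the same additions so that I can spot any effects of their own.
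4. After 48 hours of activation, I will add labeled thymidine for another 16 hours and check viability in spare wells.
5. I will express counts as a fraction of the activated reference from the same donor, then repeat with other donors.

I will accept the batch if proliferation falls to about the arginine-free level and recovers when arginine is restored. If recovery fails, I will check the arginine in the rescue wells and look for toxicity in the enzyme preparation. Otherwise, I can aliquot it and record it as our arginine depletion control.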